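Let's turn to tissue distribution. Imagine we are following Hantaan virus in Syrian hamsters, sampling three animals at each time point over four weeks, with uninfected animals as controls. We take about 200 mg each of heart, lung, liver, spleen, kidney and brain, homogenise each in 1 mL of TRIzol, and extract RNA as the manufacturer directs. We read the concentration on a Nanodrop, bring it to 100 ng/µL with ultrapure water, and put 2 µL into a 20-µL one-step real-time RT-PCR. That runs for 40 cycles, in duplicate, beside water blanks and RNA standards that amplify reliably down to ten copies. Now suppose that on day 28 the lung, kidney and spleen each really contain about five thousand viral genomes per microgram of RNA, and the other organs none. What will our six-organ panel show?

Let's start with what reaches the tube. We add 2 µL at 100 ng/µL, or 0.2 µg, so each positive organ supplies about 1,000 genomes. That is a hundred times our reliable limit.

TRIzol was designed for cells and modest amounts of tissue, and relies on excess reagent to inactivate RNases and separate out protein and DNA. Our 200 mg is twice the usual upper load, and spleen is rich in blood, DNA and nucleases. Could carried-over haem or other inhibitors hide its signal? We would have to lose over 99%, or nearly seven cycles. Phase separation and washing remove most inhibitors, and spleen yields so much RNA that reaching 100 ng/µL should dilute the remainder roughly tenfold or more, before another tenfold dilution into the reaction. Complete suppression is unlikely.

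Overloading could also leave DNA or phenol that inflates the Nanodrop reading. Even a twofold overestimate, though, leaves us 500 copies.

So we should see lung, kidney and spleen clearly positive, at roughly 1,000 copies per reaction or somewhat fewer, crossing threshold about six to seven cycles before the ten-copy standard. Heart, liver and brain should be negative, as should the uninfected controls and water blanks.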